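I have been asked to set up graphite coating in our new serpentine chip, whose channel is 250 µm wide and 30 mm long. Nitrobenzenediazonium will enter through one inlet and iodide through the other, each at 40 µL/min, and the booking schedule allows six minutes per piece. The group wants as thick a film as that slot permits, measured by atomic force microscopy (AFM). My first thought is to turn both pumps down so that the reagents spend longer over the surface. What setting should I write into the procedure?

I should try 8, 40 and 160 µL/min per inlet, two six-minute runs each, before fixing a setting. Turning the pumps down could cost me thickness. In a channel 400 µm wide, 120 µm high and about 7 mm long, short runs with these reagents leave a monolayer of about 1 nm at both slow and very fast flow, and about twice that mid-channel at intermediate flow. Slow flow needs around an hour to come close. My own suspicion is that byproduct iodine builds up at low flow and destroys the radicals that make the film.

Our serpentine could behave differently, so I need a setting on each side of 40. I will scratch each film to bare graphite, measure the step by AFM on the centreline halfway along, and record hole coverage too. If one flow leads by more than the spread between duplicates, I will adopt it and ask for a longer slot if more thickness is needed. Otherwise, I will choose on coverage and reagent use.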